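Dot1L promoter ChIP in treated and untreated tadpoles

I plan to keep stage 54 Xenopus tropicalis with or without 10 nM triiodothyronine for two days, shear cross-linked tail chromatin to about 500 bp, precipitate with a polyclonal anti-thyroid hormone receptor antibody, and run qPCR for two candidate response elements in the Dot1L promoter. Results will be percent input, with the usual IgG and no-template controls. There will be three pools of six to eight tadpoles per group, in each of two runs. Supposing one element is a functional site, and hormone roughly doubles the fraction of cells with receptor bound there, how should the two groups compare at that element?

Percent input measures the share of promoter copies recovered with the antibody. It equals roughly the fraction of copies occupied, multiplied by the efficiency of cross-linking and capture, plus nonspecific carryover. Capture is inefficient and tail contains many cell types, but both scale the signal without altering a fold change. Thyroid hormone receptor also binds DNA without ligand, so untreated tails should already show enrichment.

One concern is that hormone changes recovery per bound receptor, since it alters receptor conformation, exchanges corepressors for coactivators and loosens chromatin. Hiding a doubling would require capture efficiency to halve. A polyclonal antibody generally recognizes several epitopes, and each sample is normalized to its own input, so a shift that large is unlikely.

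Background could also compress the ratio. As an illustration, a background of 0.05% and a specific signal rising from 0.5% to 1.0% would give a raw ratio of about 1.9. Compression becomes serious only when enrichment barely exceeds background, which the IgG control should reveal. With no receptor bound nearby, both groups would sit near that floor.

Finally, 500 bp fragments cannot cleanly separate elements a few hundred bases apart. If the candidates are that close, the inactive one could borrow signal from its neighbour. That would complicate assigning the site, but would leave the comparison at the functional element intact.

The treated group should therefore show roughly twice the percent input of the untreated group at the functional element after background subtraction, and slightly less than twice before it. Both groups should lie above IgG, reflecting receptor binding that is present without hormone and increased by treatment.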